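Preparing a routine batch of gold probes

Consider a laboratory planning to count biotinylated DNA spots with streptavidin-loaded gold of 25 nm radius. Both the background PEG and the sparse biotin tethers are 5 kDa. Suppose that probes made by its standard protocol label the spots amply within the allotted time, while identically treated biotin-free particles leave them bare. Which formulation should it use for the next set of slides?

Sparse biotin on chains matching a 5 kDa background can leave gold probes barely active despite a large streptavidin excess. Shorter background PEG or micromolar loading corrects that weakness.

Here, however, the two relevant questions are already answered. Ample labelling shows that activity is sufficient, and the inactive biotin-free control shows that it depends on the ligand. Reformulating would spend time and material on a deficiency these probes do not have. The laboratory should keep its equal-length coating and load the next batch by its standard protocol.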